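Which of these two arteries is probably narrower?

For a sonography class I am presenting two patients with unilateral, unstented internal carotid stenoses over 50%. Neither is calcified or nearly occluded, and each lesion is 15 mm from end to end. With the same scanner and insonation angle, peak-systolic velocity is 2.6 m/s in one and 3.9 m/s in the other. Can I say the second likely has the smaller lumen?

Reading faster as tighter is standard, and its weakness appears when lesion lengths differ. Beyond roughly 7 mm, a longer stenosis tends to give a higher velocity for the same opening, so you would need to consider length divided by area. Both of yours are 15 mm, however, so length cannot explain the gap. Yes, present the 3.9 m/s artery as probably narrower. Evidence for the length effect is inconsistent across centres, and velocity is always an imperfect guide, so confirm against catheter imaging if any exists.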